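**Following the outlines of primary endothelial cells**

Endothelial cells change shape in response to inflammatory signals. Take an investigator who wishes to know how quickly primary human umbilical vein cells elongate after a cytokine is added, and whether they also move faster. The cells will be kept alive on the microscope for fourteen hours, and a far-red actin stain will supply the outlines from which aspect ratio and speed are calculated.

Label the cells with 1 µM SiR-XActin in culture medium for about two hours, omit verapamil, and image near 652 nm excitation without washing. Include the probe in the cytokine medium as well.

The familiar alternative, a low dose of SiR-actin, is not a safe assumption. In living HeLa cells, as little as 100 nM produces blebbing and bright actin aggregates within six hours, and verapamil brings these forward to as early as one hour. At 500 nM the probe also slows migration. An outline obtained this way partly records the stain's own effects. SiR-XActin largely avoids these changes in HeLa cells.

Whether that advantage carries over to primary cells is unsettled, so treat distortion as a risk with either probe. Follow labelled and solvent-only wells by transmitted light for all fourteen hours, and inspect the fluorescence for aggregates. Should the labelled cells differ, the first thing to try is less probe and less light. With matching shape and movement and no aggregates, the likelier outcome, take the cytokine measurements from the wells labelled with 1 µM SiR-XActin.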